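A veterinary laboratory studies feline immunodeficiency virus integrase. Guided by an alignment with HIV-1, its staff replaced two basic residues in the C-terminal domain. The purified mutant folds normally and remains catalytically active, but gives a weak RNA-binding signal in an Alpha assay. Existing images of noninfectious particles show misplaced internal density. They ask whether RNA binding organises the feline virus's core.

A mutation alters a surface, so its phenotype can reflect every partner using that surface. In HIV-1, the RNA-binding residues also bind INI1/SMARCB1, and K264A/K266A and R269A/K273A reduce both interactions comparably. Whether this extends to the feline virus needs testing.

Let R and I be retained RNA and INI1 binding. As a simple illustration, write:

defect = a(1 − R) + b(1 − I)

When R equals I, this becomes (a + b)(1 − R), so RNA's contribution, a, cannot be recovered. Folding, catalysis and LEDGF controls do not measure I.

Therefore, assay both partners in parallel, below saturation and near 100 mM NaCl, using the feline counterpart of INI1 residues 183–304. Each signal includes background and an assay-specific scale, which cancel in (mutant − background)/(wild type − background). Validate the assay with HIV-1 domains: W235F retains both interactions and W235E loses both.

If wild-type feline virus integrase binds INI1, check reciprocal competition and full-length pull-downs. Only low R with I near one, within replicate variation, supports RNA selectivity. If both fall, the images implicate the surface without identifying the partner.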